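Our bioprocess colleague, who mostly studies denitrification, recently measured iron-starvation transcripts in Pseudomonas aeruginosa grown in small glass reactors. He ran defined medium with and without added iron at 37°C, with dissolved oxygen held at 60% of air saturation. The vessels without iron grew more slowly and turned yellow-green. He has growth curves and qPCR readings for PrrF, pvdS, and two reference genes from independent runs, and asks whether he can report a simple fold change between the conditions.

Rejecting these runs because iron was simply left out would waste a sound experiment. That design becomes unreliable when P. aeruginosa respires nitrate without oxygen. There, growth nearly ceases with little induction of PrrF or pvdS, and adding the Fe(II)-binding protein calprotectin to replete medium is the better way to draw out the response. His reactors were held at 60% of air saturation, so the cells were aerobic, and omission is appropriate. He can proceed with the ordinary analysis.

1. He should use the growth curves to confirm that both conditions were sampled during growth, at comparable stages.
2. He should inspect the no-template and no-reverse-transcriptase controls, and make sure that each primer pair gives a single product with an efficiency near 100%.
3. He should confirm that the two reference genes hold steady between conditions at equal RNA input, since iron affects many metabolic transcripts.
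4. For each sample, he should average the technical replicates and subtract the mean reference Ct from the target Ct to obtain ΔCt.
5. He should subtract the mean ΔCt of the iron-fed vessels from that of the vessels without iron to obtain ΔΔCt. The fold change is 2^(−ΔΔCt).
6. He should calculate the confidence interval on the Ct scale, treating independent runs as the replicates, and then convert its limits to fold changes.
7. He should report the medium, harvest time, and oxygen setting beside the result.

Findings on iron limitation vary among laboratories, so he should check in his own data that PrrF and pvdS rose while growth continued. The yellow-green color is consistent with pyoverdine, a useful supporting sign in aerated cultures. If the transcripts agree, he can report an aerobic iron-starvation response without any new treatment or further runs.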